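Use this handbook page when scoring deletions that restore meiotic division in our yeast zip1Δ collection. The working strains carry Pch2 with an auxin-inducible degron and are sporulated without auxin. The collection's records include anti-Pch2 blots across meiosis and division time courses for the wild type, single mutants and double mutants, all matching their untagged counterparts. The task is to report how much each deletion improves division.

Misleading rescues arise when an uninduced tag depletes a protein to which the mutant is sensitive. Here both abundance and mutant behavior match untagged strains, so interpret the genetics normally.

1. Sample all genotypes together at fixed times, because division frequency depends on timing.
2. Subtract the divided fraction in zip1Δ from that in the double mutant, which isolates the deletion's contribution.
3. Calculate uncertainty across independent cultures, because cells in one flask share conditions.
4. Attribute a reproducible increase to the deletion, since the existing records already clear the tag.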